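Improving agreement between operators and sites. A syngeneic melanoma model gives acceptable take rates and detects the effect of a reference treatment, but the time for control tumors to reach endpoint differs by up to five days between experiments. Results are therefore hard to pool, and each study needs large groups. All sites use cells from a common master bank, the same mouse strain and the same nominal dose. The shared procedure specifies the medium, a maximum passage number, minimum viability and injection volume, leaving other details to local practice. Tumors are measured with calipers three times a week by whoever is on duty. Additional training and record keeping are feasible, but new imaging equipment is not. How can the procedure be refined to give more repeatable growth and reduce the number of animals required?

Standardize the culture history and the injection first, since these are the likeliest sources of shifts between experiments. Thaw a fresh vial a fixed interval before each study, passage a fixed number of times at set densities in a shared serum lot, stay below 80% confluence throughout, and harvest at 60 to 70%. Viability alone will not reveal overgrown cells. If the line is B16F10, record pellet color too, since a shift from gray or white to black suggests crowded cells that form tumors less well. Pigment also varies with medium and subline, so check color against your own tumor growth before making it a rule for replacing cultures.

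Specify the counting method, buffer, needle gauge and flank position. Keep cells on ice, remix before each syringe and inject within 30 to 45 minutes. Match mouse supplier, sex, age and acclimation, and record housing temperature.

Next, assign one blinded measurer per study, with a trained backup. Use one volume formula, such as length times width squared divided by two, and one endpoint definition, including ulceration. Have operators measure the same tumors independently until volumes agree within about 15%. Your measurement schedule can itself shift an endpoint by two or three days, so interpolate the threshold crossing and measure daily near the limit.

Existing records can show where to concentrate. Different lag times with similar growth rates suggest cell preparation or delivery, while different rates suggest host or measurement effects.

Where treatment allows, randomize at a set tumor size, such as 50 to 100 mm³. Keep concurrent controls and analyze log volumes with experiment as a block, which permits pooling despite remaining shifts. After two or three runs, recalculate group sizes from the within-experiment variance.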